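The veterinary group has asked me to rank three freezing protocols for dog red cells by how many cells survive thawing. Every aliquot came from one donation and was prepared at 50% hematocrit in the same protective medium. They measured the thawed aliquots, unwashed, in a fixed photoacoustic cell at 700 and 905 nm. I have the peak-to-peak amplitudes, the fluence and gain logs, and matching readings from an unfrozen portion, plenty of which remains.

Nothing was washed away, so each tube holds the same hemoglobin concentration. That tempts me to expect identical amplitudes, but concentrated blood loses near-infrared signal roughly in step with lysis. The hemoglobin total I calculate should therefore reflect survival, and the unfrozen portion is my essential baseline.

I will divide out fluence and gain, then solve P = εHb·a + εHbO2·b at the two wavelengths using the extinction coefficients. Calling a + b the apparent total T, and the unfrozen value T0, I get a first estimate of survival from T/T0.

Can I trust that for dog cells in this medium? The relation rests on little evidence, so I need standards. I will fully lyse some spare suspension, clarify it, and mix it back to give 0, 10, 20 and 30% lysis. An independent assay must show that I did not discard hemoglobin with the debris. Fitting estimated against known lysis then supplies my correction.

I will rank protocols only where their differences exceed replicate scatter. Anything beyond 30% lysis needs further calibration or another assay.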